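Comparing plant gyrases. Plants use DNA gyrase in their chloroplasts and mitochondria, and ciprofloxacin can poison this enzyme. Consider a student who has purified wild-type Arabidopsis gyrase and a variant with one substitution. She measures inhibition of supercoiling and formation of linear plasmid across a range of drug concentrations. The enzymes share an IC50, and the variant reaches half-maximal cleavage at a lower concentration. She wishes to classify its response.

Calling this variant sensitive would confuse the position of a curve with its height. Half of a tiny maximum may be reached at a low dose, and catalysis may be blocked with few breaks, so a resistant enzyme can fit this description. Titrate equal amounts of comparably active enzymes to saturation on equal amounts of DNA. For each, calculate A = plateau cleavage − drug-free cleavage, in percent of input DNA. Then calculate A(variant)/A(wild type) across replicates. Sensitivity requires a ratio near one as well as retained potency. A much smaller ratio supports resistance.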